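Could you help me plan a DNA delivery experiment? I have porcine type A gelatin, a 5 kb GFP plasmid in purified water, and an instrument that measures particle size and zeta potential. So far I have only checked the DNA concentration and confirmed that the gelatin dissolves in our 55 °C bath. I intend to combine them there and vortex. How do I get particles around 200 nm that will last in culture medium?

Cool the gelatin before it meets the DNA. Mixing at 55 °C tends to give particles at least twice as large and much less uniform.

1. Dissolve the gelatin at 55 °C in purified water, around pH 6, without salt. Prepare 2–10 mg/mL solutions to cover gelatin:DNA mass ratios of 20:1 to 100:1.
2. Equilibrate these and 100 µg/mL plasmid at 37 °C.
3. Add DNA to an equal volume of gelatin and vortex at maximum speed for one minute.
4. Measure diameter, polydispersity index (PDI) and zeta potential. Pick a tested ratio slightly off neutrality, aiming for 150–200 nm and a PDI near 0.2. Never interpolate, because neutral mixtures between good ratios can aggregate.
5. Stabilize the assembled particles with four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C. This avoids crosslinkers that could bind DNA covalently.

Evidence for cycling is limited to 30:1, so count cycled and uncycled particles by nanoparticle tracking before and after four hours in medium at 37 °C. Recheck mixing temperature with your own gelatin too.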